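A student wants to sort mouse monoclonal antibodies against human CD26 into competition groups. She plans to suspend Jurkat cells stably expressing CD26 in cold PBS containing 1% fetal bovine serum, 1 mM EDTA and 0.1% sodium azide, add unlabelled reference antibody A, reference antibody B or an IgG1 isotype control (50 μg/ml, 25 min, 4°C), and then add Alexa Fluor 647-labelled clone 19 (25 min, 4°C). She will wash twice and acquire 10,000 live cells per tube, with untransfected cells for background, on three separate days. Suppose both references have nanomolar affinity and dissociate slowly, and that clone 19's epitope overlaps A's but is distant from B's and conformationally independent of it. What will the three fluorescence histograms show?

I begin with occupancy. An IgG at 50 μg/ml is about 330 nM, far above a nanomolar dissociation constant, so each reference should fill nearly all its sites within 25 minutes, even in the cold. With ordinary cell numbers, antibody will be in ample excess over CD26.

Could clone 19 replace A during the second incubation? That would require much of A to leave within 25 minutes. It dissociates slowly, and with no intervening wash, free A remains to refill vacated sites. I expect only a little leakage at a normal staining concentration of clone 19.

Could B lower the signal without sharing the epitope? Crosslinking might remove CD26 from the surface, but the cold and azide suppress internalisation. Steric or conformational interference is unlikely given the distant, independent epitope. The 1 mM EDTA and dilute serum give me no particular reason to expect altered binding.

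I therefore expect the isotype tube to show a bright Alexa Fluor 647 peak, representing unblocked clone 19 binding. The B histogram should lie almost on top of it. The A histogram should shift strongly left, to or slightly above the untransfected background. Any cells that have lost CD26 expression would form the same dim population in all three tubes. This pattern, repeated across the three days, places clone 19 in A's competition group and outside B's, although competition alone would not show that the two antibodies contact identical residues.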